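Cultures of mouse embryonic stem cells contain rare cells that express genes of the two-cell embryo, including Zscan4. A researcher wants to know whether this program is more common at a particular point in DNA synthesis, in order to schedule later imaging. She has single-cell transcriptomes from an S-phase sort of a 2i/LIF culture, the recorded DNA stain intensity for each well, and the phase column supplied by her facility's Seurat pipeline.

The imaging schedule depends on correct staging, so set the phase column aside. Default scoring uses human tumor markers and falls back on G1 when neither score is positive. In this material, expect G1 to be the largest class even after a clean sort. The occasional S labels tend to fall early in replication, and the G2/M labels late. A late-S program could therefore be mistaken for a G2 event.

Retain all cells that pass ordinary quality checks, and begin by plotting the program against recorded DNA content. For finer timing, obtain paired DNA and RNA from fresh cells, with G1 controls. Score each as 100 × replicated bins / analyzed bins, keep those at 10–90%, and identify genes that vary with the score using generalized additive models. Another cell type's list is a poor substitute.

Build a diffusion map from these markers, leaving out the two-cell genes to avoid circular reasoning. The approach has been checked in few lines, so verify that DNA content and Plk1 rise along the trajectory before locating the rare cells on it.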